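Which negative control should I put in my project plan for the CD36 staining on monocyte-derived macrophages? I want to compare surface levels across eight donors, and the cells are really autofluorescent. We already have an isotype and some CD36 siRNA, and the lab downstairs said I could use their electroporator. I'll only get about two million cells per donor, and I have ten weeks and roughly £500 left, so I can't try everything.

Use a fluorescence-minus-one (FMO) control for every donor, meaning identically treated cells with everything except the CD36 antibody. Autofluorescence varies between donors, so that is the background you most need to subtract. Add your isotype as a check on Fc blocking, and leave siRNA out of the routine plan, since knockdown is partial and electroporation costs cells and can alter their phenotype.

1. Spend the first two weeks piloting on one donor. Titrate a well-established CD36 clone, ideally in APC or Alexa Fluor 647, because macrophage autofluorescence is much lower in the far red. Put your money towards this, Fc block and a viability dye.
2. Keep differentiation and harvesting identical, lifting cells with cold PBS containing 2 to 5 mM EDTA.
3. Allow 100,000 cells each for unstained, FMO, isotype and duplicate CD36 tubes. That uses 500,000 per donor, leaving room for harvesting losses.
4. Block Fc receptors for 10 minutes, stain for 30 minutes at 4°C, wash twice and collect at least 10,000 live single cells. The isotype is only informative if its subclass, fluorophore and concentration match.
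5. Report the CD36 median fluorescence minus that donor's FMO median. Avoid ratios, which would make the more autofluorescent donors look lower.
6. Run the donors in weeks three to eight, leaving two weeks for repeats. Use one antibody lot and fixed settings, and borrow calibration beads from your facility to track drift.

The siRNA becomes worthwhile if your clone is poorly characterised or the pilot staining looks doubtful. In that case, compare it with non-targeting siRNA once, in one donor, at about 72 hours. Staining a borrowed CD36-negative line such as Jurkat is a cheaper, though weaker, check.

If one donor is completely negative, repeat the stain before excluding them, because inherited CD36 deficiency does occur, particularly with African or East Asian ancestry.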